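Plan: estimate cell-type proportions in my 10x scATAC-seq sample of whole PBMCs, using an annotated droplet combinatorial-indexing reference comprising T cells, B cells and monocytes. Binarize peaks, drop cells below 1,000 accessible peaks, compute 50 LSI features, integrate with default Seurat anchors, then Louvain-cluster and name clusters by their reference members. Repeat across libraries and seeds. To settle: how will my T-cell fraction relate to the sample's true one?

Seurat anchors are mutual nearest neighbours between datasets. Each query cell is shifted by a weighted average of the correction vectors from nearby anchors, whether or not it has a true counterpart in the reference. Naming clusters by their reference members then allows only three answers: T cell, B cell or monocyte.

Does anything missing from the reference occur often enough to matter? Dendritic cells make up roughly 1–2% of PBMCs and should mostly join monocytes, barely affecting the T-cell count. NK cells, however, make up roughly 5–20%, and they share much of their accessible chromatin with cytotoxic CD8 T cells. Integration will tend to pull them onto those T cells. Even a partly separate NK cluster will be named T if its few reference members are T cells.

The T-cell fraction will therefore come out too high, approximating T plus NK. For illustration, a sample with 60% T and 12% NK cells could read about 70% T. The 1,000-peak filter may shift proportions somewhat, but there is no reason to expect it to cancel this. Libraries and seeds will agree because all share the same gap.

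Change of plan: use a reference that includes NK and dendritic cells, and allow unassigned clusters. Also cluster the query alone before integration, looking for NK cells with accessible NCR1 and KLRF1 but weak CD3D and CD5. Check the final fraction against CD3/CD56 flow cytometry if an aliquot remains.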